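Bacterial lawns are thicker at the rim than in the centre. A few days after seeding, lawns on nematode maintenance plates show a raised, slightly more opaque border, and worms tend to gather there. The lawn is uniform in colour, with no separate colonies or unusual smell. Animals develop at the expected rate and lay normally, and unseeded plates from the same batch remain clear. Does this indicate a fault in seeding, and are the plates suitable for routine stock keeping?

Nothing is wrong with the seeding, and the plates are suitable for routine stock keeping. A thicker rim is normal for an OP50 lawn. Cells are carried towards the edge as the drop dries, and those at the perimeter then grow better because they can draw nutrients from the surrounding bare agar.

Worms gather there because food is plentiful and the dense bacteria lower the local oxygen concentration. This behaviour, called bordering, is fairly mild in N2 and pronounced in many wild isolates and npr-1 mutants. Uniform lawns, normal development and clear unseeded plates give no reason to suspect contamination.

The usual routine is all that is needed:

1. Seed a 60 mm plate with about 50 to 100 µl of overnight culture, keeping it away from the wall so that worms are less likely to climb the plastic and dry out.
2. Avoid scratching the agar, since breaks encourage burrowing.
3. Let the lawns dry and grow for one or two days at room temperature.
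4. Store the plates inverted in a closed box at 4°C, use them within a few weeks, and warm them before adding worms.

The rim matters mainly in assays of behaviour or feeding, for which a thin, freshly spread lawn of fixed age is better. On stock plates it is useful, being the first place to look for animals and a good source of sticky bacteria for the pick.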